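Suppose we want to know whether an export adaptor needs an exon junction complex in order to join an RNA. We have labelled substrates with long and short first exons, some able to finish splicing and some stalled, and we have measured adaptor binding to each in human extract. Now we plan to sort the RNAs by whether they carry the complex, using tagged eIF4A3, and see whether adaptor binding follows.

Ordinarily you would sort them by a mild pulldown, but that scores stalled short-exon RNA as positive when eIF4A3 has only been recruited. Your conclusion about the adaptor inherits the mistake. Instead, run parallel pulldowns with 1% Empigen BB present during capture and washing, without crosslinking. Loose association disappears, while the clamped eIF4A3–MAGOH–Y14 core endures. Confirm with tagged Y14, which still retrieves spliced message through its partners. Classify RNAs by that resistant signal, and then compare adaptor binding. Keep the adaptor measurement in mild buffer, since its own resistance is untested.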